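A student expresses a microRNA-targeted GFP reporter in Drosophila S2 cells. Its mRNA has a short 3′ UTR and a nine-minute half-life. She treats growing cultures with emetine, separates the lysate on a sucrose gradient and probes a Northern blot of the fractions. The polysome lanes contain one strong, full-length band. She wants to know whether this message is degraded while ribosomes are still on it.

**1. How does this pattern arise?**

Transcription continually replaces degraded molecules, so intact mRNA greatly outnumbers fleeting intermediates. Emetine holds ribosomes in place but leaves that supply running. A single band therefore cannot exclude decay on ribosomes.

**2. What should she change?**

She should stop transcription for about one half-life first, letting existing messages enter decay unreplaced. She adds actinomycin D to 5 µg/mL, waits nine minutes, adds emetine to 100 µg/mL without washing, and harvests ten minutes later. The intact fraction is roughly 2^(−t/half-life), so the nine-minute wait costs about half the full-length signal while raising the proportion of fragments.

**3. How should she judge the outcome?**

Shortened polysomal RNAs detected by a 3′ coding-region probe, but not a 5′ probe, support 5′-to-3′ decay behind ribosomes. Their enriched abundance gives neither steady-state levels nor decay rates. Since the timing rests on limited, qualitative evidence, she should also try a shorter wait and emetine alone, keeping whichever gives the best fragment-to-full-length ratio with adequate signal.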